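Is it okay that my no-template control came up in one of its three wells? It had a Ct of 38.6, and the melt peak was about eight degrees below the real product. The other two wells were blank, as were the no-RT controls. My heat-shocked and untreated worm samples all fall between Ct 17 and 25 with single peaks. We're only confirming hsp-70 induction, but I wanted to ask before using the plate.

Yes, go ahead and use the plate. A late signal in one well, melting eight degrees below your product, is almost certainly primer dimer. Your samples have single peaks, and the blank no-RT controls argue against contamination or genomic DNA.

Even your weakest sample is more than 13 cycles earlier, roughly a 10,000-fold difference, so this won't affect your hsp-70 result. Note the well's Ct and melt temperature in your records and calculate induction against your reference gene as usual.

There's no need to change anything next time. I'd only replace the water and primer aliquots if the controls started showing a peak at the real product's melting temperature.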